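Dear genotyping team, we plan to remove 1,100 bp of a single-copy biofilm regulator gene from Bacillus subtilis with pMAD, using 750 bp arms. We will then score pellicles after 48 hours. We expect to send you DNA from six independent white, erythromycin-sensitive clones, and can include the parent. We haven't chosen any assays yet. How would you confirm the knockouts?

Thanks for asking before ordering primers. You need us to establish a negative, and a negative extends only as far as the search does. An assay anchored to one location will pass a sample that holds the same material somewhere else.

In your case, colour and sensitivity follow the vector's markers, while the customary flanking PCR follows the native locus. If the regulator gene survived outside that locus and were expressed, pellicles could look partly or wholly normal, and you might abandon a gene that matters.

Some clones do gain such a copy during pMAD construction, and a single-copy parent is no protection. We can't give you a rate or a mechanism, but it means that a correct junction plus vector loss does not establish a knockout.

We suggest three PCRs per clone. One uses primers outside your arms and should give a product 1,100 bp shorter than the parent's. Another targets the backbone and should be blank. The third uses two primers entirely within the removed sequence, avoiding anything shared with paralogs, and should also be blank. Please do send parental DNA as its positive control. We will add a no-template reaction and amplify an unrelated locus from every sample.

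If an internal band appears, it could also reflect a mixed culture or contamination, so restreak and send fresh DNA. Discard clones that remain positive, and start pellicles only with those passing all three tests.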